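The fluorescent sensor roGFP2 is half oxidized at about −280 mV, the midpoint used to convert its signal into a cell's redox potential. Attaching the enzyme glutaredoxin lowers that midpoint, possibly by straining the protein, so keeping the old value makes cells seem too oxidizing. A calibration carries with it the properties of the material it was made on.

Consider a case from soil testing.

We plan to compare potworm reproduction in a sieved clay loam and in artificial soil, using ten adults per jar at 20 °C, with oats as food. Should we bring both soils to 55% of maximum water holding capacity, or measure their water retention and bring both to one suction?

The percentage, like the midpoint, was established on one material and would conceal how another differs. Fine pores grip water tightly, so the clay loam will probably be drier, to an animal, than 55% suggests. Potworms may breed poorly, and the soil's chemistry would take the blame.

Take the second way. Measure retention in triplicate, and wet the loam to the suction that artificial soil has at 55%, about −40 hPa (pF 1.6). Natural soils can need 65–80% of capacity to reach it. Because this target comes from earthworm work, confirm in a pilot that potworms breed well there.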